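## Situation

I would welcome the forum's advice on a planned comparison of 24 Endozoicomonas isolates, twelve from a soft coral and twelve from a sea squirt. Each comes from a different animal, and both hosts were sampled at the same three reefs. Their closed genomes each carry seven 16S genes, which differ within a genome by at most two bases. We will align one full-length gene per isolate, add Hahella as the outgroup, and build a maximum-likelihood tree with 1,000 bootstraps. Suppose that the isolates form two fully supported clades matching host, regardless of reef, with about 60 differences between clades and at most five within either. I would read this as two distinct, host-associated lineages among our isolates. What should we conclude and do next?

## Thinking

Sixty differences across roughly 1,500 bases is about four percent, against about a third of a percent within either clade. That is a wide gap, so I want to know whether anything besides ancestry could have opened it.

My first thought is the choice of one gene out of seven, since divergent copies can make close relatives look distant. But these genomes are closed, so all the copies are visible, and they differ by at most two bases. Picking another might rearrange the twigs within a clade, but it could not create or erase sixty differences. Scattered sequencing errors fail for a similar reason, as they would hardly repeat across twelve genomes and seven copies in each.

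What else comes along with host? Location could, except that both hosts were sampled at the same three reefs and the grouping ignores reef. Repeatedly isolating one clone from one animal could, except that every isolate comes from a different individual. Culturing may well favour different bacteria from coral and sea squirt tissue, and that would matter if I claimed that each lineage is absent from the other host. The reading is confined to these isolates, though, and selection on a plate cannot manufacture their divergence.

Could the tree itself mislead me? Hahella might be distant enough to make the root uncertain, but the split is evident in the raw distances with no outgroup at all. Horizontal transfer can make 16S disagree with the rest of a genome, yet here it would have to replace all seven copies and still track host across three reefs. That seems remote, and it would itself suggest a shared history within each group.

None of these alternatives holds up, and I am confident in the proposed reading. The isolates form two distinct, host-associated lineages, a statement that makes no claim about strict specificity or coevolution. I would build the tree as planned, report that conclusion if the pattern appears, and move on to asking what distinguishes the two groups in the genomes already in hand.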